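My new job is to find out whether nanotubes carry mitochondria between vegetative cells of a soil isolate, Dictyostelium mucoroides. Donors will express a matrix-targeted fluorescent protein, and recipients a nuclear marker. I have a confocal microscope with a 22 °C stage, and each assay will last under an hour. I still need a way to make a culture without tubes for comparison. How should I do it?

Dye leaking into recipients would be the standard objection, but my label is a protein held inside the organelle.

My instinct is to take whichever actin inhibitor the mammalian people use. That would mean assuming that similar-looking structures have the same requirements in unrelated cells. If a structure has another means of support, knocking out the familiar one needn't remove it, and the control quietly contains the thing being tested.

D. discoideum gives me reason to worry. Its tubes form in 5 µM latrunculin A and become about 25 times as numerous in 10 µM latrunculin B, possibly thanks to microtubules. I don't know that my isolate does this. If it does, transfer might continue or rise, and I'd discard the tube hypothesis for the wrong reason.

I'll start with 50 µM cytochalasin D, since that leaves D. discoideum without detectable tubes even in latrunculin B. To test it here, I'll set up vehicle, cytochalasin, 10 µM latrunculin B and the combination, all at equal DMSO. After 30 minutes I'll count tubes live, with the drugs still on, in about 1,000 cells each. I need visible tubes in at least one arm and essentially none under cytochalasin. Otherwise I'll adjust the imaging, dose or timing before measuring transfer.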